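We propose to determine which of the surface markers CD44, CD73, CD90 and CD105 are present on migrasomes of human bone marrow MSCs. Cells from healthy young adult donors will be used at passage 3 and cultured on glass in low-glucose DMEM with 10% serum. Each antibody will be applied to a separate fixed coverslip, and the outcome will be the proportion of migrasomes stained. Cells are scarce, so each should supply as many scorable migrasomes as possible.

Coverslips will be coated with poly-L-lysine at 5 µg/cm² and fixed at about 24 hours. Fibronectin, the default, yields fewer migrasomes per cell at that point and would give each antibody less to stain. Fluorescent wheat germ agglutinin will reveal the migrasomes, and TSPAN4 will confirm them. The first run will include fibronectin at 5 µg/cm² as a positive control and comparator, with at least 50 cells counted per coating and a repeat in an independent culture. Markers will then be scored on poly-L-lysine, unless its count is no higher, in which case we will use fibronectin.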